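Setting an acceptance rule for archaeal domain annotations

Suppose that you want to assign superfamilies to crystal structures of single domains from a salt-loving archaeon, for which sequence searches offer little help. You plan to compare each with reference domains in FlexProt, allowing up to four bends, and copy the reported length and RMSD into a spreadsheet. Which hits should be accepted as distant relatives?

The RMSD going into that spreadsheet is measured after each fragment has been moved separately. Such freedom makes unrelated domains fit far better too. In FlexProt comparisons of remote domains, this number is a poorer guide to homology than the rigid RMSD of the same matches, and the four-bend limit does not remove the problem.

To correct it, export the matched residues and count the pairs as N. Return to the untouched crystal coordinates, perform one Kabsch superposition over all matched Cα atoms, and enter that RMSD in place of the reported one.

Process known homologs and random unrelated pairs identically. Using RMSD − mN, select the m and upper limit that eliminate the most unrelated pairs while admitting at least 90% of homologs. Verify the rule on reserved superfamilies with realistic decoys.

If known relatives fail, inspect them for large hinge motions, and first try scoring the parts on either side separately. Accept archaeal hits as candidate relatives when their recalculated scores fall below the limit.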